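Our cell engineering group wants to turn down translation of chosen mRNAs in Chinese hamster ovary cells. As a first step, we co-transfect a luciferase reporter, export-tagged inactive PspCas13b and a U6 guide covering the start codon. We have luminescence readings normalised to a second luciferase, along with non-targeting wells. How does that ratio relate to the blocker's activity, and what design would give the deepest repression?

Light output reflects translation of the messages left unblocked. In a simple model, relative output equals 1 − f × b, where f is the fraction of messages occupied and b is the fractional inhibition of an occupied message.

Raising f requires guide-loaded Cas13 in the cytoplasm. U6 guides remain largely nuclear despite the protein's export tag, so f can stay small and output near 1 even with a good spacer.

It follows that the guide needs exporting, which a capped U1 transcript provides. Join the roughly 400 bp human U1 promoter, an adenosine at +1, your 30-nucleotide spacer, the direct repeat, the native downstream region of about ten nucleotides, and the U1 3′ box. Include none of the snRNA body, which means dropping stem-loop 4 and the Sm site that drives re-import.

Confirm the spacer with active Cas13, then return to the inactive protein. This approach rests on human cell lines, so test it in hamster cells by running that spacer under both promoters and dividing each ratio by its own non-targeting control.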